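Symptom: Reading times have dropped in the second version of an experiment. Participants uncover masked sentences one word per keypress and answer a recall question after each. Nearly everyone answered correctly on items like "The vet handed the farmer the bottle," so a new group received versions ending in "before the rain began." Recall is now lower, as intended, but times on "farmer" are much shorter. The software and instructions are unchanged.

Suspect the added length first. Longer moving-window sentences can make unchanged words roughly a quarter faster to read, even words preceding the addition. Harder recall does not guarantee more careful reading. Readers may see the longer mask and allow less time per word, although that explanation is untested.

Stop using the short version as a baseline for any region. Rerun the baseline with total length matched across conditions. The size estimate comes from nonrandomized evidence, so to measure it in your materials, assign length randomly and compare log reading times on shared words.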